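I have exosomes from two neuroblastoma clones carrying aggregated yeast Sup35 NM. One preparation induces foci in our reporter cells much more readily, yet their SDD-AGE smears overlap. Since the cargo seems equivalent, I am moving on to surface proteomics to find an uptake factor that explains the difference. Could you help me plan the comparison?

First, cross-link the unlysed exosomes, because matching SDD-AGE smears can hide very different amounts of small oligomers. Match NM input in PBS and add glutaraldehyde to 0.005% for 15 minutes at 37°C. Quench with Tris, and only then add detergent for SDS-PAGE and immunoblotting. Include exosomes and lysate from cells with only soluble NM. Those exosomes can smear while the lysate stays monomeric, so a smear alone does not establish aggregation. If the clones' oligomer ladders differ, design your proteomics with cargo size as a competing, still unproven explanation.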